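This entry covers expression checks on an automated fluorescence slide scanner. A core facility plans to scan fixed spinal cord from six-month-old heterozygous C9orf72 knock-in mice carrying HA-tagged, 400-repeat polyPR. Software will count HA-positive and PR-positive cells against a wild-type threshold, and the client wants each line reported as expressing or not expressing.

A zero count cannot support "not expressing." Both stains miss polyPR in one line of this design that makes the protein and later loses motor neurons. Automated counting depends on those same stains.

Request unfixed tissue from the scanned animals. Homogenize in RIPA with 2% SDS and inhibitors, sonicate, and pellet debris at 13,000g for 20 minutes at room temperature. Read the supernatant by Meso Scale Discovery sandwich immunoassay, with anti-PR PR32B3 at 2 µg/ml for capture and detection, beside wild-type and polyGR lysates. Scan tagged polyGR sections and, ideally, known polyPR aggregates, correcting any failed control stain first.

Why staining fails is unresolved. Antibodies might miss the native shape of soluble polyPR, an untested idea that does not directly explain the failed HA stain. Alternatively, the protein might be too scarce or diffuse to see. The procedure is the same either way, and a positive lysate cannot distinguish them.

When both assays are negative, review transcript, repeat integrity and assay sensitivity. When lysate alone is positive, issue the result as "expressed, localization unknown."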